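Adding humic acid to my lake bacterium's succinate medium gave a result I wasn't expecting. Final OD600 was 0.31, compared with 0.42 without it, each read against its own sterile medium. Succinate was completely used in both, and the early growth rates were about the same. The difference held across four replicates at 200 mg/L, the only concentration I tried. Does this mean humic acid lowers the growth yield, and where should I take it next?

Not yet, because OD may not track biomass equally in both media. My first suspicion is the blank: if cells bleach or precipitate the humic acid, the sterile medium overcorrects. Clumping or smaller cells could also lower OD, and a real yield cost remains possible.

1. Spin down finished cultures and compare each supernatant with its spun sterile medium. A drop near 0.11 points to lost background color, though a brown pellet means some has simply moved onto the cells.
2. Check for clumps and wall growth, then compare cell counts and sizes using a DNA stain. Humics interfere with protein assays and dry weight.
3. If biomass really is lower, test 0, 25, 50, 100 and 200 mg/L at matched pH, sampling just as succinate runs out and checking for excreted acids.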